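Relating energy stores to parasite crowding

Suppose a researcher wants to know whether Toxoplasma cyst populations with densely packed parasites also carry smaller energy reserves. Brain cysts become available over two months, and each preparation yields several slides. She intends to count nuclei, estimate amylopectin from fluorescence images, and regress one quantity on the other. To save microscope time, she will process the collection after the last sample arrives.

The regression needs comparable intensities, and these depend on a choice made on collection day. Putting slides into methanol at −20 °C seems sensible because alcohol keeps glycogen from dissolving. Amylopectin, however, forms insoluble granules, and cysts fixed and stored this way fluoresce less after periodic acid–Schiff (PAS) staining. General trends remain, but reserves look smaller. Mixing fixatives could even create a false correlation.

1. Fix every slide in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, and store it in PBS at 4 °C. This is the decisive step.
2. Reserve matched slides for nuclear counts, because PAS distorts DNA staining.
3. Digest a control overnight at room temperature with 10–25 units of amyloglucosidase in pH 4.6 citrate buffer. Once stained, it should be much darker than a buffer-only slide.
4. Give the PAS slides three tap-water washes and exactly 5 minutes in 0.5% periodic acid.
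5. Add Schiff reagent, diluted 1:10 in tap water, for exactly 10 minutes in darkness, then wash ten times. Pilot 1:4, 1:10 and 1:20 beforehand to check dynamic range.
6. Mark the walls with fluorescein-conjugated Dolichos lectin. Capture red-channel central sections of about 30 random cysts per preparation at one exposure that avoids saturation.
7. Bin the 8-bit pixels, starting with cutoffs of 10, 25 and 50. Adjust these once to the histograms, then divide each bin's count by the cyst's total.
8. Regress each preparation's mean bright fraction on the nuclear density of its matched slides.

The evidence for methanol dimming is qualitative, so there is no correction factor to put into the model. Methanol storage after paraformaldehyde is untested, and the lifetime of slides in PBS is unsettled. Compare short and long storage of a single preparation to see whether slide age could bias the slope.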